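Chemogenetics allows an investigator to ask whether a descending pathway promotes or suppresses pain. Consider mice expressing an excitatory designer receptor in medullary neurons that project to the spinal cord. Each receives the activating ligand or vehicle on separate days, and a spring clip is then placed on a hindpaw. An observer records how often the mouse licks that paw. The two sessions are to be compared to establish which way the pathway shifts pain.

Licking can decline whichever way the pathway acts. Analgesia reduces it, but so can an intense response in which the mouse mostly shakes the paw. Shaking and the period after release distinguish these cases.

Record a baseline after dosing, roughly 60 seconds with the clip attached, and a fixed period afterward, initially five minutes. Pilot sessions should show that this outlasts recovery on vehicle. Score seconds and bouts of both behaviors throughout, and prespecify clip-on shaking time, clip-on licking, and post-clip licking as the main outcomes.

A mouse that shakes more and goes on licking long after release is responding more strongly, whatever its clip-on licking suggests. Analgesia requires less responding, no substitute pain behavior, and normal movement.

Check that the ligand provokes neither behavior at baseline, assess escape attempts and open-field activity for hypervigilance, and confirm the direction with a second sustained stimulus. Displacement by shaking is a likely explanation resting on little evidence, so plot the two behaviors for each mouse and examine their timing.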